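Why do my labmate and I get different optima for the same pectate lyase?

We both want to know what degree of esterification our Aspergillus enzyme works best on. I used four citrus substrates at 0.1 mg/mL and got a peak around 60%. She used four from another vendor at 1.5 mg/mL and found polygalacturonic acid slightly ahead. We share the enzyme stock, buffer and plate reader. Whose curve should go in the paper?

Most people plot rate against the labeled esterification at one concentration, which mixes methylation up with both saturation and chain length. Neither curve settles it yet.

Methylation can move Km tenfold or more while Vmax changes only modestly. Your dilute assay leans toward Vmax/Km and hers toward Vmax, so opposite rankings are possible even with identical bottles.

Your bottles may also contain very different chain lengths. Shorter pectins often give higher rates, sometimes enough to dominate the pattern. That is an association with exceptions, so test it on your enzyme.

Pool all eight products and determine their number-average molecular weights on a size-exclusion column against pullulan. Measure methylation yourselves, as the molar ratio of saponification-released methanol to galacturonic acid. Compare different lengths at similar methylation, then different methylation at similar length.

Finally, select three long, size-matched substrates around 0, 55 and 80% methylation. Run 0.01 to 2 mg/mL, fit v = Vmax·S/(Km + S), and publish those curves with Km and Vmax/Km. If one never nears a plateau, give just its initial slope.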